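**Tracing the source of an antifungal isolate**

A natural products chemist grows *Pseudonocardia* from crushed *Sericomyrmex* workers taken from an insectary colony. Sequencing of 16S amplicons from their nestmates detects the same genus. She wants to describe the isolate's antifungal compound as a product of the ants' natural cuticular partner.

First examine ants preserved at wild nests. Take young workers and foragers from several colonies, and sequence their propleural plates and guts separately, without culturing. Claim a natural cuticular association only if the plates are consistently positive. Until then, its status is unknown.

The existing evidence leaves two gaps. Insectary ants can acquire *Pseudonocardia* that they lack in nature, however faithfully a different genus such as *Acromyrmex* keeps its strains. Crushing also releases gut *Pseudonocardia*, which is nearly identical by 16S, so simply crushing wild workers would not settle the matter.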